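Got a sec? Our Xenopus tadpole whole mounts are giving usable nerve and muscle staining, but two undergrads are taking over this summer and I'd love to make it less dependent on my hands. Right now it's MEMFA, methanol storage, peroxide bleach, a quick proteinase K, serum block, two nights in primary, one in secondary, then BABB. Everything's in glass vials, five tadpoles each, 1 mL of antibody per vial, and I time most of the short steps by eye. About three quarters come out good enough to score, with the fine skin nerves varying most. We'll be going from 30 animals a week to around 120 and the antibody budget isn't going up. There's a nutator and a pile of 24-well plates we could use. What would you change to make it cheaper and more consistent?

I'd tackle the proteinase K first. Skin nerves are the most exposed to it, so timing by eye is your likeliest source of variation. Split one batch into no digestion, half your usual time and your usual time, at a fixed temperature. If deep staining holds without it, drop it. Otherwise use single-use aliquots, a timer and an immediate rinse. If skin nerves still vary, look at fixation and bleaching, which should get fixed times anyway.

Move into the 24-well plates with mesh-bottomed baskets, so the students can transfer groups quickly without touching the skin. For antibodies, try five tadpoles in 250 to 300 µL without baskets, sealed in a humid box on the nutator, checking that they stay submerged. At 250 µL, 120 animals take 6 mL, exactly what you use now. Keep BABB in glass, because it attacks polystyrene.

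For further savings, test a twofold greater dilution of primary once digestion is settled. Reusing primary can help if your tadpoles need more volume, but it weakens unpredictably, so limit it to one reuse.

Give the students a one-page checklist with actual times recorded, and have them make one antibody master mix per run. Include a few tadpoles from one large reference batch every week to separate staining problems from specimen problems. Before scaling up, have each student run 15 alongside you and score them blind.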